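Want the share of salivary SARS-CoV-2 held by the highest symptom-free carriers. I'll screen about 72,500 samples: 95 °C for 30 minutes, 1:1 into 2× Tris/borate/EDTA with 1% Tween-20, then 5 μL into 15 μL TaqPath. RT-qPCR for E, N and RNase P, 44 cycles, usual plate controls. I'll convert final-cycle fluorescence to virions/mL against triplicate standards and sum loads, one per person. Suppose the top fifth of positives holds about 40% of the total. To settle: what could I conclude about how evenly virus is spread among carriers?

Let's start with what the sum needs: a number for each person that stays proportional to their viral RNA across many orders of magnitude. Heating and dilution should cost positives a broadly similar fraction, which largely cancels when we calculate shares. The step to examine is the conversion from fluorescence.

If we sketch amplification curves for a thousand copies and a hundred million, the second rises about 17 cycles earlier. By cycle 44, though, both have reached or approached a plateau set by probe, primers and accumulated product. Their heights are similar despite a hundred-thousand-fold difference in input. The information about load lies in when each curve rose, and final-cycle fluorescence discards it. Triplicate standards cannot restore it, because they plateau too.

How much would that matter? With identical readings, the top fifth would hold 20% of the total. To reach 40%, they need only average about 2.7 times the rest. Variation in plateau height, plus weak positives that haven't finished amplifying, could plausibly produce that after conversion. Salivary loads commonly span six or more orders of magnitude, so this compression would dominate our result.

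We might also worry that the very highest loads exceed the linear range even when read by threshold cycle. That could shift the exact share, but very early curves are easy to spot and rerun diluted, and the error is small beside the plateau problem.

So we could conclude essentially nothing about evenness from the 40%. It would mostly describe the PCR endpoint, and the true share held by the top fifth is likely far higher, probably well above 90%. We should take threshold cycles from the saved amplification curves, calibrate them against log standard concentration, dilute samples above the standards' range, and sum the resulting linear concentrations, reported as RNA copies per mL. If only endpoint readings were saved, we need to rerun the positives.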